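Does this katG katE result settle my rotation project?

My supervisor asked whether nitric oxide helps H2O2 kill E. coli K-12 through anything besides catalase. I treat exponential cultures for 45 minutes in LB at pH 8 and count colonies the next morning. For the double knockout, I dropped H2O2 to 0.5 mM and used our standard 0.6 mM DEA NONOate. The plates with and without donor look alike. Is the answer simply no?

Best answer: You may have a false negative. Repeat with 0.06 mM donor and the same peroxide. Nitric oxide also sensitizes by blocking respiration, an effect that saturates at low doses. Your standard dose works well in wild type because it inhibits catalase, but in the knockout the excess protects against peroxide and can hide the respiratory route. Include untreated and single-agent tubes, and check whether combined survival falls below the product of the single-agent surviving fractions. Before answering no, cross 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2.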